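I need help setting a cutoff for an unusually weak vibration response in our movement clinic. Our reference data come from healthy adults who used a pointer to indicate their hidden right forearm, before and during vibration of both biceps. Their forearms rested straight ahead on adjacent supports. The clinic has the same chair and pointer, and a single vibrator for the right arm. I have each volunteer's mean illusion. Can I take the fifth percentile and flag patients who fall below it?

Your cutoff would probably be too low. With forearms parallel, vibrating the left biceps reduces the illusion reported for the right by roughly a fifth, or 2–3°, apparently because the brain compares aligned arms. Your reference values include that reduction and your patients' values will not, so some weak responses would pass as normal.

The essential fix is to obtain reference values with right-only vibration in the clinic's posture. This plan supplies them and shows how far the old values are displaced.

1. Always vibrate the right biceps. Cross left vibration, on or off, with the left forearm parallel or turned 90° outward at equal elevation. Turning it should remove most of its influence. Randomise at least three repeats of each condition.

2. Begin trials with a three-second contraction of both arms' flexors at 30–50% effort, at the test angle. Take a baseline, apply 70–80 Hz at about 1 mm for 30 seconds, and take another judgement with vibration running.

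3. Rest until baselines recover, since most of the illusion can survive a 30-second pause.

4. Using angles above horizontal, score baseline minus vibrated judgement. Calculate each person's one-arm minus two-arm illusion in each posture, and test the posture-by-vibration interaction with repeated measures. Use pilot variability in those differences to plan for a 2° effect.

5. Have volunteers judge the vibrated left arm in both postures. Similar illusions suggest that turning has not weakened the stimulus.

6. As a cross-check, vibrate both parallel arms, take a judgement, then stop or continue left vibration for 30 seconds. Stopping should give about 3° more extension.

Then calculate your percentile from the right-only, parallel condition, recruiting enough people to estimate a tail reliably. Do not simply add 2–3° to the old cutoff. That guide rests on limited evidence from young men's right arms and may not fit your population.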